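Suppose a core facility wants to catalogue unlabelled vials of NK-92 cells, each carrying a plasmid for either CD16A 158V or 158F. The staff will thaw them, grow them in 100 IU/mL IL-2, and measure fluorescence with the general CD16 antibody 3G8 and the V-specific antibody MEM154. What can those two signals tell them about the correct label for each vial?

Measured fluorescence is roughly background plus a term proportional to receptor number times antibody occupancy. A small MEM154 signal can therefore mean either poor binding to F or few V receptors. Scarce receptor is the likely reason that these transfectants stain faintly even with V, at most about five or six times isotype, and separate poorly from F. Since either variant can give a faint signal, faintness cannot identify F. The coding sequence is independent of receptor number but cannot show surface display. So sequence each line's cDNA, confirm surface CD16A with 3G8, and label the vials accordingly.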